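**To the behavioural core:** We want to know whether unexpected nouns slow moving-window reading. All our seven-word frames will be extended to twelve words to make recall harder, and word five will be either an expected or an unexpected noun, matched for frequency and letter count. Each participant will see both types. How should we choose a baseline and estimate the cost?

**Reply:** Rarer nouns would normally be the first concern, but you have matched frequency. Extending the frames also caught my eye, since resizing a task can shift the pace throughout it. Longer sentences can be read about a quarter faster on their unchanged words, perhaps because readers see the mask and ration their time.

To confound a contrast, however, length must differ between its two sides. Both of yours have twelve words, so the ordinary baseline, the expected noun in the same frame, is right.

Counterbalance the versions across two lists. Model log reading time at the noun and the following word, with expectedness as the predictor, participant and item intercepts, and whichever random slopes the data support.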